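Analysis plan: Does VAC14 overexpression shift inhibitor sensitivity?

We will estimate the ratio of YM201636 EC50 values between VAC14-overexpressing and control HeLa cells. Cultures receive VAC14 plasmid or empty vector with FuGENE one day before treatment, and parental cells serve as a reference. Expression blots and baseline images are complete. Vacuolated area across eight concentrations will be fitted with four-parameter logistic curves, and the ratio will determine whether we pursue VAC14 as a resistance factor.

Only cultures washed at least three times with warm complete medium before dosing will enter the fits, including parental and vehicle controls. Drug dilutions will use fresh medium. One medium replacement leaves transfection reagent that can precipitate YM201636, inflating the apparent EC50 and mimicking resistance. Vacuolation alone will not validate exposure, since it begins at doses as low as 100 nM. Because the loss has never been quantified, each run will include crystal inspection and a mock-transfected versus parental comparison. Runs showing precipitate or weaker mock responses will be repeated with additional washes.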